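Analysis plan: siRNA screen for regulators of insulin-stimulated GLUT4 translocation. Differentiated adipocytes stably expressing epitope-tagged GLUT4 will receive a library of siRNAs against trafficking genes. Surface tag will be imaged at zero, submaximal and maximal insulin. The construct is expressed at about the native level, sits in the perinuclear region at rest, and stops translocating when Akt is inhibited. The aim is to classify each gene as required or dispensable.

We will first knock down about ten known regulators in both reporter and parental adipocytes, because a normal-looking reporter can miss effects on endogenous GLUT4. After confirming comparable depletion, we will divide each signal by its non-targeting control and regress surface tag responses on parental surface GLUT4 responses. Endogenous surface transferrin receptor, compared likewise, will be the control. Acceptance requires a slope near one with scatter consistent with replicate noise. A flat slope for GLUT4 alone implicates the reporter. No gene will be called dispensable without retesting endogenous GLUT4 in parental cells.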